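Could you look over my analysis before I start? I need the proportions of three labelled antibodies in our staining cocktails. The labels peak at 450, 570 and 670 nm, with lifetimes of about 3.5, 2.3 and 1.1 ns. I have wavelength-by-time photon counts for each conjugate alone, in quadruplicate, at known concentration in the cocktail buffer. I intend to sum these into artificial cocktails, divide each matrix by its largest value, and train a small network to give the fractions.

Your plan suits these labels. A single scale factor causes trouble when the spectra nearly coincide and lifetime is the real distinction. A network can then learn tiny spectral differences that actual mixtures fail to reproduce, and it helps to bring every channel's decay to equal height. Your peaks are at least 100 nm apart, so the spectral contrast dwarfs such mismatches. Equalizing the channels would throw away your best information.

Go ahead as follows.

1. Remove the background and start each decay at its peak.
2. Put the references on the same exposure and divide by antibody concentration to get P_k, leaving their relative brightness intact.
3. Generate M = Σ f_k P_k across the full composition range, drawing on different replicates.
4. Divide each summed matrix by its largest value, flatten it and train. Scale the measured cocktails the same way.

As with any calibration, make up a few cocktails of known composition and quote your accuracy from them. Ordinary linear unmixing should also work here and makes a quick comparison.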